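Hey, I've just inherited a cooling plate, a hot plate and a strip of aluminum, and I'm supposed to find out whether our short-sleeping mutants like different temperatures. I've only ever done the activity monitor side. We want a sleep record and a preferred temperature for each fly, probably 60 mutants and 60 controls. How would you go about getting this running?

I'd record sleep first, then test each fly alone on a gradient, using its monitor channel as its ID. A lone fly usually settles in about three minutes, so one reading then is enough and you shouldn't need tracking. Allow about two weeks to build and pilot the rig.

1. Bridge the plates with the aluminum, using thermal paste and clamps, and insulate underneath. A span of about 30 cm and a thickness of 6 to 10 mm work well.
2. Adjust the plates until the surface runs from 18 to 30°C. Allow 30 to 45 minutes to stabilize, then measure every 2 cm with a fine thermocouple, lid on. Recheck between runs and watch for condensation.
3. Add one runway about 2.5 cm wide and 3 mm high, under a clear lid. A glass lid treated with Sigmacote discourages ceiling walking.
4. Keep lighting steady and even, and fix a ruler alongside. Thin white tape on the floor improves contrast, but calibrate with it in place.
5. Pilot with controls. They should spread out with the plates off, apart from some lingering at the ends, and gather around 24 to 26°C with them on. Your rig or mutants may need longer than three minutes, so compare 3, 10 and 20 minutes with about a dozen flies per genotype at each. Lengthen the trial if readings drift enough to matter.
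6. Record sleep as usual for three days after a day's acclimation, using one sex, matched ages and a matched genetic background. Stagger five cohorts of 12 per genotype, plus spares.
7. Move each fly from its tube to the runway by aspirator, without anesthesia. Leave it undisturbed for three minutes, note its position and convert that to temperature.
8. Alternate genotypes, clean between flies, and include cohort in the analysis.

Keep to the same two hours each day, ideally in the flies' mid-afternoon, because preference rises through the day. With handling, that fits 24 to 30 flies, or one cohort. Also film a subset and compare distance walked, since hyperactive mutants can appear to have a shifted preference simply because they never settle.

If building a runway is a problem, lay long glass tubes along the strip and calibrate inside one. That is quicker to build, though temperature is less precisely controlled.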